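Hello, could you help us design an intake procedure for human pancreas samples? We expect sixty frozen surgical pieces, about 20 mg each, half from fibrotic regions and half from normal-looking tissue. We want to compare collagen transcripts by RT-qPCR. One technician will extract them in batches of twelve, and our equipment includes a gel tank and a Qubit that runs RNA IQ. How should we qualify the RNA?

The thing to settle is whether your screening method can recognise a bad specimen. Convenient scores often measure something that merely accompanies quality. They may agree with a direct method on every good sample and still miss the failures, which are the whole reason for screening.

Pancreas is likely to supply some failures, and they may be uneven between your groups, since normal regions generally retain more RNase-rich acinar tissue. If damaged controls slipped through, their collagen transcripts would amplify late, potentially exaggerating the increase in fibrosis.

IQ would be the tempting screen, but it can score badly degraded, poorly amplifying RNA as acceptable. This rests on limited evidence from neonatal pig islets, whose day 0 and day 1 RNA is best assumed degraded. I can only suspect the same weakness in your tissue, so I would validate the score before trusting it.

Arrange Bioanalyzer or TapeStation access and obtain an RNA integrity number (RIN) for every extract before reverse transcription. Seek similar values in both groups, regarding 7 or more as good, 5 to 7 as doubtful and below 5 as poor. Failing that, run denaturing gels and require sharp 28S and 18S bands without smearing. Collect IQ, RIN and reference-gene Ct together on extracts ranging from intact to ruined, and let IQ take over only if it reliably flags the ruined ones.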